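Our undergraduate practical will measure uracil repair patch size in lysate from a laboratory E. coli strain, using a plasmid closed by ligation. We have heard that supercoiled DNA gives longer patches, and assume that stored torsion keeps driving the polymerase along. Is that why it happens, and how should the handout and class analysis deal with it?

Negative supercoiling does lengthen patches in Xenopus egg extract, but incision releases the torsion, so the handout will not teach continued pushing. Altered protein assembly before the cut is a plausible account, and will be offered as a hypothesis. Whether our lysate shows a sizable shift is the students' question. Each pair will receive gyrase-supercoiled and mock-treated relaxed halves of one ligation, both gel-verified, and run repair to completion at matched DNA and lysate concentrations. We will report separate distributions if their difference exceeds replicate scatter, and otherwise adopt the relaxed substrate for this practical.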